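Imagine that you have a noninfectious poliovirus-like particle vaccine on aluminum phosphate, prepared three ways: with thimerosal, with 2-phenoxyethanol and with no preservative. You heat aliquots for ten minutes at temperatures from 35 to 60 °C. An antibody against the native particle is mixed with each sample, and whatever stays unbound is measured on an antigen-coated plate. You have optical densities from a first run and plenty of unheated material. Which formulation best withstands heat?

In this assay, anything that lowers optical density looks like antigen. Spinning removes the adjuvant, but dissolved thimerosal rides along to the plate. It can depress the top of the curve and change its slope without any heating, probably by harming the coating antigen or antibody. A preservative-free standard could therefore hide losses. Nobody has established by how much, and dividing by the starting value need not repair it when shapes differ.

So give each formulation its own unheated reference, held at 4 °C, with identical antigen, adjuvant, buffer and preservative. That is the decision that matters most.

At the bench, set coating and antibody concentrations by checkerboard titration, and choose 1.5- to 2.2-fold dilution steps spanning the curve. Compare the unheated curves with their parameters free. If they coincide, they can share a standard.

Run references beside heated samples, treating them identically. Block 1:1 in casein with 0.05% Tween-20 for an hour, dilute serially, add antibody and rotate overnight at 4 °C. Spin at 1,600 × g for three minutes and assay the supernatant.

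Fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Lock its plateaus and slope for that formulation's samples only. Percent remaining is 100 × reference EC50/sample EC50.

Check that samples follow that shape. In each formulation, require 80–120% recovery of known dilutions and relative standard deviations within 20%. Expect quantification to fail below roughly a quarter of nominal concentration. Matching conceals immediate preservative damage, so retain your preservative-free arm and test antigen-free placebo dilutions for interference.

Finally, compare half-loss temperatures within one run, since they drift a few degrees between days. Real destabilization by thimerosal will still show. Support for this approach is limited to brief heating on aluminum phosphate, so repeat these checks for other antigens, adjuvants or long storage.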